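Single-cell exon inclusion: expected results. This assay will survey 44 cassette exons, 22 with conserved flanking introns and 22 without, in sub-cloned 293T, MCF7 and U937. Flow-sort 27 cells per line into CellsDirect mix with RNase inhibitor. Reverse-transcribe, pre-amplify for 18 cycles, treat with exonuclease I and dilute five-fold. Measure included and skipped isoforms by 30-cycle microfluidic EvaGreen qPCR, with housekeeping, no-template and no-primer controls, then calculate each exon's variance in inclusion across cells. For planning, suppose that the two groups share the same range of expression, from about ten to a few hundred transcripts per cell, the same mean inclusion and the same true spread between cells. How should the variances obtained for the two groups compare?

The two groups should give about the same variance, differing only by the chance scatter expected with 22 exons apiece.

Each measured variance will combine the true spread between cells with technical noise, and with so little starting material that noise could be substantial. Much of it arises when only some transcripts are captured and copied. As a rough guide, sampling five molecules of an exon included half the time adds a standard deviation of about 0.22 to the inclusion fraction, whereas sampling a hundred adds 0.05. Could this make one group look more variable? That would require it to have fewer transcripts or a different mean inclusion, and the groups are matched on both. They also pass through the same lysis, pre-amplification and qPCR, which measure spliced RNA from which the flanking introns have already been removed.

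Technical noise will therefore raise both sets of variances by a similar amount. Within each group, weakly expressed exons with intermediate inclusion will tend to look most variable, but the two distributions should largely overlap.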